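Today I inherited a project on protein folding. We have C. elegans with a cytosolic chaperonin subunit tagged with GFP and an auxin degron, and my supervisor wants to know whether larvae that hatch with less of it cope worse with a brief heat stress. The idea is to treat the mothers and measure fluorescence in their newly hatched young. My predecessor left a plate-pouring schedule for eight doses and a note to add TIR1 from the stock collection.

That last note hides the biggest decision. Loss of a protein somewhere in the germline does not guarantee a poorer hatchling. For ribosomal RPS-26, *gld-1p* can fail even at 1 mM auxin, while *sun-1p*, also active in early embryos, gives a drop of roughly a tenth at 250 µM. Eight doses with an unsuitable driver could tell me nothing.

I will start with *sun-1p*. That guidance rests on one protein and does not exclude *gld-1p* for mine, so I will build both strains, homozygous for tag and driver.

Mothers of each will get 250 µM IAA for 24 hours from L4 at 25°C, alongside their own untreated controls. I will transfer embryos off auxin and compare background-subtracted fluorescence per body area at hatching. Only a driver that lowers this value earns a dose series.

I will also follow the signal through L1. Ribosomal protein largely recovers within that stage, and my subunit might too, so the heat challenge should come early. With *sun-1p*, I cannot attribute any effect solely to maternal loading.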